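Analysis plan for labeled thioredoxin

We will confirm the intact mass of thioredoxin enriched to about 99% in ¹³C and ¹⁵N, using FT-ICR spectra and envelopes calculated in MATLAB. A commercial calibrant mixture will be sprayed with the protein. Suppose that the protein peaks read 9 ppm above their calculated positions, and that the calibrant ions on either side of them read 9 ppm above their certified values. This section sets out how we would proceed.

We will recalibrate. An offset confined to a heavily labeled protein would put the calculation under suspicion, since isotopicdist with edited abundances can misplace intact protein peaks by more than 15 ppm near full enrichment. Here, however, the calibrants share the offset, and their certified masses owe nothing to our simulation. The error therefore lies in the measured mass scale. We will fit a new calibration to the calibrant ions, confirm that their residuals fall within 1 ppm, and complete the intact mass assignment from the corrected spectrum.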